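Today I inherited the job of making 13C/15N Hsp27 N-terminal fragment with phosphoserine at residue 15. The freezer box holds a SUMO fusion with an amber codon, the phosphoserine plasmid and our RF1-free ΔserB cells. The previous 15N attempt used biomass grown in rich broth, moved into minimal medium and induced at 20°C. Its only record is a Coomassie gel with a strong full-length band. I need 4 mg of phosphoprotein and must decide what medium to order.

That band cannot tell me what sits at residue 15. With RF1 gone, failed incorporation still gives a full-length chain, because near-cognate tRNAs read the amber codon. After a dense transfer and cool induction, as much as nine tenths could be unphosphorylated, and phosphatase inhibitors would not help.

So I will order complete labelled medium, enough to be the entire culture. I will seed it at 1:100 from a non-inducing starter, shake at 37°C and induce with 1 mM IPTG at OD600 0.6–0.8, with no concentration step.

First I will rehearse in the unlabelled version at 25, 30 and 37°C, since my site may behave unusually. On Phos-tag, beside an unphosphorylated control, my score is shifted intensity divided by shifted plus unshifted intensity. The best fraction wins, and yield comes second. I am hoping for 80–90% at 37°C.

The litres to order equal 4 mg divided by (purified mg per litre × phosphorylated fraction × later recovery). I will confirm the labelled batch by Phos-tag and mass spectrometry.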